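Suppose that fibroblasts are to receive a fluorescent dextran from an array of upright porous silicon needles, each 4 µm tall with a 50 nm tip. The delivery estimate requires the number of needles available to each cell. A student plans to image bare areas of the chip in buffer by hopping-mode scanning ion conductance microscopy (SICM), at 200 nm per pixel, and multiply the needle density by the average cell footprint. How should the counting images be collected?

Collect them with the pipette and its hopping axis inclined about 33° above the chip. With a vertical pipette at this pixel size, bare porous silicon needles can disappear altogether instead of appearing as widened spots, so even a fully populated chip may give a count of zero. Inclined scanning reveals them. Plan hops longer than height/sin 33°, here more than 7.3 µm. Needles resemble steps in the raw image, so correct the slope and rotate the data before counting. Base the number per cell on these inclined scans.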